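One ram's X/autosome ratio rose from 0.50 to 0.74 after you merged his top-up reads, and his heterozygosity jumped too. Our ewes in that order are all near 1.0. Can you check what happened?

The likeliest explanation is that the top-up reads came from a ewe. I can't see your files or the merge record here, but a ratio of 0.74 is what you would expect if about 48% of the merged reads were female, and a second animal would also raise heterozygosity. Extra depth alone can increase heterozygous calls, but would not shift X dosage like that.

The quickest check is to calculate X dosage and Y coverage separately for the original and top-up reads, lane by lane, then compare genotypes with the rest of the order using a tool such as bcftools gtcheck.

- If the top-up is near 1.0 with almost no Y, the wrong file or library was used. Check the merge list, sample sheet and indexes.
- If it is intermediate, the top-up is itself mixed, suggesting a shared index or library contamination.
- If both runs are near 0.5 and match each other, the merge probably picked up an extra file. Look at the @RG and @PG lines in the BAM header.

For now, use only his original reads and set aside variant calls made from the merged file, including joint calls. Check the other topped-up animals too, since a ewe whose ratio fell may have received his reads. If his real top-up cannot be recovered, request resequencing from a verified library.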